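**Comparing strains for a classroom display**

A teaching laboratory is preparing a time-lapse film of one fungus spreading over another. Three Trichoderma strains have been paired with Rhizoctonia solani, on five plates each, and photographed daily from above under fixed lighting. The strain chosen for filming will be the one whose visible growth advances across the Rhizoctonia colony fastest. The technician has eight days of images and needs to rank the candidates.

A measurement should match the property on which the decision rests. Coverage becomes misleading when it stands in for the amount of Trichoderma in a colony, because hyphae may run beneath the host or pack more densely into the same area. Questions about amount call for harvesting the whole host colony and counting Trichoderma DNA copies by absolute qPCR.

In this case, visible advance is itself the property being selected. Buried mycelium cannot alter that ranking, so ordinary image analysis is appropriate.

For each image, outline the Rhizoctonia colony and then the portion visibly overgrown, applying the same boundary rule throughout. Calculate coverage as 100 × overgrown area/colony area. Plot coverage against time for each plate, and take the slope over the period of steady advance. Average the five slopes for each strain and examine their spread, treating plates as the replicates because successive images of one plate are not independent.

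Choose the strain with the highest rate, and report the result as surface spread in percentage points per day.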